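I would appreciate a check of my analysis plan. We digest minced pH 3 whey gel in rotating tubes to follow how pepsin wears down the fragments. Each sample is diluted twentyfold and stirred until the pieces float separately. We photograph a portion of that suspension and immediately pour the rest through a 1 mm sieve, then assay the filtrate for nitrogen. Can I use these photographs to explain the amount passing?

Yes, you can. Diluted images understate the relevant size when sticky gel goes onto a sieve still clumped from gentle mixing, and in that design you would photograph the intact digest first. Your sieve receives the same separated suspension as your camera, so both assess single fragments.

Carry on as planned. Convert each particle's area to a diameter using 2√(area/π), and find the fraction of total area below 1 mm. Compare that over time with blank-corrected filtrate nitrogen as a percentage of starting gel nitrogen, allowing for the dilution and the portion removed.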